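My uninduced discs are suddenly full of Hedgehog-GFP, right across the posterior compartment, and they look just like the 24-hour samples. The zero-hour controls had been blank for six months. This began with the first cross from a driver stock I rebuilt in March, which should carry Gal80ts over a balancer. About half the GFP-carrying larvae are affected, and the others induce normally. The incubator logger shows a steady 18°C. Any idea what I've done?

Most likely, half your larvae aren't inheriting Gal80ts. If the rebuilt stock is Gal80ts over a balancer, with the driver on another chromosome, offspring receiving that balancer have active Gal4 even at 18°C. Your old stock may have been homozygous, or had a balancer you could score in larvae.

1. Check whether the affected animals carry the balancer. Plain CyO and TM3 Sb can't be scored in larvae, so sort green and dark uninduced larvae into separate vials and score the adults. Green ones carrying the balancer would confirm it.
2. If you already exclude the balancer, or Gal80ts should be recombined onto the driver chromosome, the stock is probably mixed. Cross about ten males individually to your Hedgehog-GFP line at 18°C, and to a balancer stock to recover their chromosomes. Keep lines that are dark at 18°C and induce at 29°C, using PCR for Gal80 if the result is unclear.
3. Make the verified stock homozygous for Gal80ts if it is healthy that way. Otherwise, use TM6B with Tubby or a fluorescent balancer, and select against it.

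Meanwhile, you can use the current crosses by discarding green larvae before shifting. Repeat any time courses from the rebuilt stock, because about half the induced samples will also have been expressing all along.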